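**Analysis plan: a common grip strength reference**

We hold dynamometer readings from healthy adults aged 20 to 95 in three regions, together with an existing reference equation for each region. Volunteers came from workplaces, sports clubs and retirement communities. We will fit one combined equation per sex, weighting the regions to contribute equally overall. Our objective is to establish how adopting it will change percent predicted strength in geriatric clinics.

We will first plot combined and regional predictions by sex across ages and body sizes, marking crossovers. Intermediate values cannot be assumed, because a refitted curve with constant group weights can absorb age-related changes in membership and leave the groups' range. In spirometry, GLI 2023 predicted forced vital capacity exceeds even the 2012 European value after about 78 in women and 91 in men of average height, lowering percent predicted.

Within each age band, we will calculate regional shares as weight × count, divided by the sum of those products. Trending shares will flag possible confounding.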